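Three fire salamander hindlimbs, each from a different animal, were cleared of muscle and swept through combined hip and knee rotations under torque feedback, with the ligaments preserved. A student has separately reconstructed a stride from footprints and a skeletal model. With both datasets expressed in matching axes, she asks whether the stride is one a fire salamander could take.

Each sweep samples one animal's anatomy. Among four comparable animals, each has an equal chance of extending furthest, so a fourth beats these three a quarter of the time. Each sweep also stops early enough to spare the cartilage, which can pull every boundary inward. It follows that discarding all outlying poses can discard real walking.

The useful quantity is therefore excess relative to individual variation. Record each limb's endpoints with the other two angles. Compute the distance from reconstructed rotation matrix A to its nearest sample B as arccos((trace(AᵀB) − 1)/2), then measure each limb against the remaining two. Shared undersampling escapes this comparison, so inspect local coverage and stopping torque too.

Real overshoots near 20° and specimen differences near 40° are plausible, though too sparsely documented to serve as tolerances. An excess resembling her own specimens' variation cannot exclude the stride, whereas colliding bones, a separated joint, or a vastly larger excess can.

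Since the sweeps never observed walking, her strongest test is against living bone poses throughout a stride, ideally filmed with biplanar X-rays.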